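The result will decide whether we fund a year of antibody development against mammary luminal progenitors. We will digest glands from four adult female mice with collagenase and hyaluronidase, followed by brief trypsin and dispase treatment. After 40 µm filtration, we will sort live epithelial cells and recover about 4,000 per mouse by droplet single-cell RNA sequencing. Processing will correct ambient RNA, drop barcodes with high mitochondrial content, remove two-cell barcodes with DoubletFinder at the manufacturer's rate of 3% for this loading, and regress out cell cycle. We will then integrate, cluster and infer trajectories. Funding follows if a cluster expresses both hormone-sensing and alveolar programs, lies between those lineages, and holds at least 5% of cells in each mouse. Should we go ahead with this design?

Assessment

A cluster expressing two lineage programs could reflect a progenitor or a mixture of RNA from different cells. Free RNA is one source of mixing, but it spreads broadly across droplets, so the residue after correction is unlikely to form a distinct cluster with both programs strongly expressed. Digestion stress and proliferation can create clusters despite filtering and regression, but neither readily supplies both sets of lineage genes.

Incomplete dissociation is harder to dismiss. Hormone-sensing and alveolar cells are neighbours in the luminal layer, joined by tight junctions and desmosomes. Brief trypsin treatment may leave some attached, and a pair of 10 µm cells passes easily through a 40 µm mesh. Such pairs are live and epithelial, have normal mitochondrial content, and can partly escape even a singlet gate.

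The manufacturer's 3% describes separate cells entering a droplet together by chance, and excludes cells that arrive attached. DoubletFinder removes roughly the number it is told to expect, here 120 of 4,000 barcodes. If attached pairs made up a tenth of barcodes, there would be about 520 doublets in total, leaving at least 400 after removal. Only half of those would need to be mixed luminal pairs to reach the funding threshold of 200. The true frequency is unknown, but that scale is plausible.

Those barcodes would express both programs, and their averaged profiles would lie between the lineages, where trajectory inference would draw a bridge. They would also recur in all four mice, because the digestion is the same. One artifact could therefore satisfy every criterion.

The design should not go ahead with this funding rule. A real intermediate may exist, but the risk of a convincing false one is substantial. The sequencing should nominate candidate markers, with funding released only if multiplex RNA staining in intact glands, using membrane and nuclear labels, shows both programs within individual cells at roughly the predicted frequency.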